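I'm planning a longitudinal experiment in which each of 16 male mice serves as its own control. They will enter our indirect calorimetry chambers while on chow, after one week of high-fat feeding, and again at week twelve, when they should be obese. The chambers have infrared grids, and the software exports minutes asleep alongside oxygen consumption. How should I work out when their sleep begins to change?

Add EEG/EMG at all three visits, and build the sleep time course from that. Software using infrared grids generally labels about 40 seconds without a beam break as sleep. That works reasonably at your lean baseline, but it can hide the excess sleep of obesity, and resetting it to 20, 30 or 50 seconds is no cure. Using each mouse as its own control cannot cancel an error that changes as the mouse fattens. Week one is also unsafe, because sleep can already have risen while the animals remain quite active.

Report the grid counts as locomotor activity, by light phase and in two-hour bins. Regress sleep and activity separately on both current weight and percentage weight change, allowing for repeated measurements. Supply bedding and nesting material and watch growth, since tethers in sparse chambers can prevent normal weight gain.

Before using the software's figure, subtract simultaneous EEG sleep from it for every mouse, visit and phase. The change in mean bias from baseline must be small beside the sleep change you expect.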